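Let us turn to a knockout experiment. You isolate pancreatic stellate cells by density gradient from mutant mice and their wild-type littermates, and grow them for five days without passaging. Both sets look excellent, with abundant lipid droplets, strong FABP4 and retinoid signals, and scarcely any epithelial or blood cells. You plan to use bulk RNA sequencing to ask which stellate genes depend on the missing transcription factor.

What would happen if one genotype yielded more cells from the outside of the pancreas? You would get a convincing gene list even if no stellate cell had changed. Those surface cells are mesothelium, and a culture can pass your whole checklist while being about one-third mesothelial. Treat that number as a thinly supported warning, and count for yourself.

On day five, double-label some cells from every preparation. GPM6A identifies mesothelium, SCA1 identifies the fibroblasts you want, and total nuclei provide the denominator. Back this up with qPCR, using Msln and Upk1b for the former and Dpt and Ly6a for the latter.

Where contamination is substantial, put both genotypes through the same sort, keeping retinoid-positive, F4/80-negative, SCA1-positive events. Merely excluding EPCAM, CD45 and CD31 will leave mesothelium in the tube. Afterwards, verify that GPM6A-positive cells are rare, Msln and Upk1b have plunged, and Dpt remains. Check Acta2 against unsorted cultures for activation. Finally, when the reads arrive, look up Msln and Upk1b first. If they are plentiful, your genotype effect may reflect cell composition.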